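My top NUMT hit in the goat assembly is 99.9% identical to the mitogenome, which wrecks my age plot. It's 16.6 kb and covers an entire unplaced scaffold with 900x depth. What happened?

That scaffold is almost certainly the mitogenome itself, left unlabelled in the assembly. Goat mtDNA is about 16.6 kb, the depth reflects its high copy number, and there are no nuclear flanks. The 0.1% difference is ordinary variation between animals.

1. Remove the scaffold from your NUMT set and redraw the age plot.
2. Check other unplaced scaffolds for near-identical hits covering almost their whole length, since mitochondrial fragments can slip through too.
3. For the remaining very young hits, require nuclear sequence on both sides, ideally with long reads spanning the junctions. Check that their identity is similar in an independent goat assembly, since assembly or polishing may occasionally overwrite an old NUMT with mitochondrial sequence.

Keep the scaffold, labelled as mitochondrial, as the sole mitogenome in your mapping reference so that mitochondrial reads don't pile onto real NUMTs. It also makes a handy query, because it comes from the same goat.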